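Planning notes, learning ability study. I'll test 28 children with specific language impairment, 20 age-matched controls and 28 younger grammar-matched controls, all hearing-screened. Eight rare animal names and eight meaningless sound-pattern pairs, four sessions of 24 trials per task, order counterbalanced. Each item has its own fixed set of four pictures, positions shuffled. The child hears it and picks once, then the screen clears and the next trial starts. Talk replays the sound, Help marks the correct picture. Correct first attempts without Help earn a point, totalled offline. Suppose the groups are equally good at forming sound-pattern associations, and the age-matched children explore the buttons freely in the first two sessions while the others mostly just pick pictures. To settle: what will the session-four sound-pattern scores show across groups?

It helps to trace how a correct pairing gets from your program into a child's score. The pairings are arbitrary, so the child starts with no knowledge of them. Hearing the sound doesn't reveal the answer, and Talk only repeats it. Picking a picture reveals nothing either, because the screen clears whether the choice was right or wrong, and points are totalled offline.

Could repetition carry the information? It could if the target stayed while the distractors changed, but each sound always appears with the same four pictures. All four accompany it equally often, and shuffling positions adds no clue. A child may settle on a favourite and remember it perfectly, yet it will be right only about a quarter of the time.

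That leaves Help as the only route by which the answer reaches the child. The age-matched children get up to six encounters per item across the first two sessions in which to see it marked. Those trials earn nothing, but what they learn carries forward into unaided, scoring choices in session four. The other children mostly never receive the pairings, so their equal ability has nothing to work on. Occasional Help presses will teach them a few items, but they would need exposure approaching that of the explorers to close the gap.

I would expect the age-matched controls to score clearly higher in session four, with both the language-impaired and younger groups near chance, about 6 of 24 or slightly above. This would look like a learning deficit tied to language level, although it comes from button use. Before running the study, give every child the same teaching, either through fixed demonstration trials or by showing the correct picture after each response, and remove optional Help from scored trials. Do the same for the animal names, which share the problem.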